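Anyone making protein in yeast extract would assume that testing two energy sources in the same desalted batch is fair. Yet desalting favours creatine phosphate, probably by stripping out helpers that its sugar-based rival needs, and untreated extract can reverse the order. A routine step can decide a contest when the contestants have different needs.

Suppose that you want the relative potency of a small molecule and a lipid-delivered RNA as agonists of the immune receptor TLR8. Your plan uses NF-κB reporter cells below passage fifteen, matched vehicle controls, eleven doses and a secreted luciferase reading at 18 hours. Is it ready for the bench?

Your agonists are the rival energy sources, and your routine step is the incubation. If one acts more slowly, stopping early will underrate it, while waiting will favour it. Readout time can greatly alter potency ratios among STING agonists. Suspect it here too, and check before quoting a figure. There is no best recipe to select in this case, because each ratio describes its own time.

1. Run full curves at 8, 18 and 24 hours, with dilutions that allow a 100-fold shift. Confirm both plateaus.
2. Calculate early EC50 divided by late EC50 for each agonist, and compare these shifts across independent experiments.
3. Follow an upstream marker, such as p65 phosphorylation, over the first several hours at each agonist's EC80. Record when that dose was defined.
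4. Give one ratio for the window only if the shifts agree. Otherwise, label every ratio with its time.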